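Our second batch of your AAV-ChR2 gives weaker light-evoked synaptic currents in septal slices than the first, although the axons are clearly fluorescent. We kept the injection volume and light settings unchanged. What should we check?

The likeliest cause is lower ChR2 expression from the second batch, through a lower effective titre or loss during shipping or thawing. Axons can look bright while carrying too little channel to fire reliably.

The quickest test is to measure power under the objective, then run an intensity series with 1 to 5 ms pulses. If more light restores the currents and shortens their latency, the axons were underdriven. A low plateau suggests fewer transduced axons.

Check these in order:

- Compare the lots' titres, serotype, promoter and ChR2 variant, along with your freeze-thaw history. If the titre is lower, match the genome copies injected, bearing in mind that a larger volume spreads further. Use a fresh aliquot, stored at -80 °C and kept on ice once thawed.
- Compare expression time and injection placement. Allow the same interval as before, usually four to six weeks for long projections, and image the injection sites at identical, unsaturated exposures.
- Compare the measured light power with earlier readings, since an ageing source or a stray filter can reduce output at unchanged settings. Correct any loss before judging the virus.
- Check slice health and access resistance. If spontaneous and electrically evoked currents are also smaller, make fresh solutions and rinse the perfusion lines.

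To confirm an expression difference, patch fluorescent cells at the injection site and measure photocurrents during a 500 ms pulse in 1 µM TTX. Smaller photocurrents indicate less channel per cell, while normal ones point to fewer infected cells or poorer targeting. If you have any first batch left, inject three or four littermates per batch and record them on interleaved days.

If the second batch still underperforms, send us both lot numbers and your comparison so we can look into retesting or replacement. Meanwhile, avoid pooling amplitudes across batches or compensating with long pulses, which can alter release.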